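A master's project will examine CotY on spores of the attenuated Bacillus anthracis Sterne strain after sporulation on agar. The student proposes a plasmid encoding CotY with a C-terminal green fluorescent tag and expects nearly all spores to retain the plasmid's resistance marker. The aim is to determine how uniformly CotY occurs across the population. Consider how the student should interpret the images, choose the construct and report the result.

1. The usual approach treats resistance as proof of labeling and dark spores as natural variation. What is wrong with it?

Plasmid-borne CotY fusions leave some spores dark, often many in bench experience, despite nearly complete marker retention. Resistance reports the marker in a viable spore, whereas labeling depends on the mother cell. The cause of the darkness is unknown, and it does not establish that native CotY is absent.

2. Which construct suits the question?

The student needs a single chromosomal copy at a neutral site such as amyS, with the native promoter and ribosome binding site. It will be dimmer, but integrated C-terminal CotY fusions label consistently in bench experience. The estimate of roughly nine in ten or more belongs specifically to ExsY-mCherry at amyS.

3. What should be reported?

The student should select a few hundred spores in brightfield, score fluorescence against untagged spores, and calculate the labeled fraction p among n, with standard error sqrt(p(1 − p)/n). The thesis should report these counts from independent preparations of the integrated strain.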